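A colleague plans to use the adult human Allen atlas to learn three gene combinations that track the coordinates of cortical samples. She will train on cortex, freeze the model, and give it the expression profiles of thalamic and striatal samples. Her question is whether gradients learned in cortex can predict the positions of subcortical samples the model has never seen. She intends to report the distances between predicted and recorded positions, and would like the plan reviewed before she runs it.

The cortical training set is the right one. There is a familiar objection to it, which applies when partial least squares gradients from this atlas are meant to explain cortical maps. Dropping the noncortical samples alters the gene weights, and the resulting gradients account for myelination, aerobic glycolysis and the first principal component of expression less well than whole-brain gradients do.

Her subcortical samples, however, are the test set. Their coordinates are the very answers she wants to predict, and a whole-brain fit would use those coordinates to choose its weights. That would leak test data into training, and accurate predictions would no longer show that anything learned in cortex carries over.

She should fit the three components to cortical samples, with expression as predictors and the three coordinates as responses. Any centering and scaling should be estimated from those samples too. She can then apply the frozen model to the thalamic and striatal profiles and calculate each sample's distance from its recorded position. The plan should go ahead as written.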